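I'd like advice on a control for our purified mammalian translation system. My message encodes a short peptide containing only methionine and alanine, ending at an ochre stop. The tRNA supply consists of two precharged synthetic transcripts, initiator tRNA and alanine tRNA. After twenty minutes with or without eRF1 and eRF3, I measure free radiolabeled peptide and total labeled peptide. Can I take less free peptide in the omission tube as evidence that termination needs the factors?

Yes, you can. Omission tests can mislead when a full tRNA pool and hours of incubation let ribosomes read through the stop. Reports of that are mixed, so check product lengths if you ever adopt those conditions. Neither of your two tRNAs is a near match for this stop, so that escape is effectively closed.

Calculate free peptide divided by total peptide for each tube, after subtracting no-message blanks, and compare independent replicates. A clearly lower fraction without eRF1 and eRF3 demonstrates dependence.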